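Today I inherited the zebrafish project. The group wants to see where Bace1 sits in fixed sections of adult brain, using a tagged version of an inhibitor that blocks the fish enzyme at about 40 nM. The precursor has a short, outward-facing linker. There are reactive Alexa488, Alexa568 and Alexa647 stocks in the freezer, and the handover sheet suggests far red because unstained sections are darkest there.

Dark sections tell me nothing about whether the finished molecule will bind. I am about to double the inhibitor's size, so I should treat each color as a new compound, wherever the linker points. With BACE1 inhibitors, the cyanine Alexa647 can leave a probe roughly a hundred times weaker than a sulfonated rhodamine would. Such a probe might look fine on live transfected cells and still fail on my slides.

I will start with Alexa488. That preference has a slim basis and may not carry over to fish, so I will assay conjugate and parent together against the fish enzyme, with probe-only blanks.

Occupancy is c/(c + Kd), with c the free probe concentration. At 200 nM, I need a Kd near 20 nM or lower to fill about 90% of sites, and IC50 gives me only a rough guide.

Then I will titrate on fixed and unfixed sections, labeling before fixation if only the unfixed ones stain. I will believe the pattern once both 2 µM unlabeled inhibitor pretreatment and a knockout abolish it.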